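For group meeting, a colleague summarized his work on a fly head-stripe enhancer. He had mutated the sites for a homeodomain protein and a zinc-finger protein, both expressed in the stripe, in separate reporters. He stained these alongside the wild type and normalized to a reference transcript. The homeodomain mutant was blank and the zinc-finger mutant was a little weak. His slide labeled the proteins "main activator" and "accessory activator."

Neither label is supported yet. The same stains would result if the zinc-finger protein were a repressor that the homeodomain protein normally keeps in check. He should mutate both sets of sites in one reporter, however pointless it seems to alter a blank construct, and stain all four together. If the double clearly exceeds the homeodomain mutant, the zinc-finger sites repress and the homeodomain sites counter them. If it stays blank, activation remains plausible, although another repressor could be involved. Until then, the slide should say "roles unresolved."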